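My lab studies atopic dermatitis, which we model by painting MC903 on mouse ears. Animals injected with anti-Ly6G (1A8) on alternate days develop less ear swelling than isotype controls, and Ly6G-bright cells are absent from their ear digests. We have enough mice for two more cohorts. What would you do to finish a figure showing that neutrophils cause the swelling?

Use the first cohort to find out whether eosinophils are being lost too. MC903 produces eosinophil-rich inflammation, and eosinophils can express Ly6G and decline under 1A8. The evidence is limited and comes largely from lung, so your skin model needs its own check. Missing Ly6G staining also cannot prove depletion, because injected antibody covers the epitope.

1. Stain for Ly6G on eosinophils from MC903-treated ears of mice given no 1A8. Include a fluorescence-minus-one control, as the signal may be dim. Healthy ears may mislead you.

2. Build gates without Ly6G. Among live CD45-positive, CD11b-positive cells, identify eosinophils by Siglec-F and high side scatter. Identify neutrophils as Siglec-F-negative, CD64-negative and Ly6C-intermediate. Check sorted cells on cytospins. Requiring eosinophils to be Ly6G-negative would discard the very cells you need to follow.

3. Use counting beads to obtain eosinophils, neutrophils and CD4 T cells per ear. For each, percent loss equals 100 × (1 − treated count / isotype count). This step matters most, because it decides whether your existing comparison can support the claim.

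4. If eosinophils decline, spend the second cohort on 1A8, anti-CCR3 and a separate isotype for each. Confirm that anti-CCR3 leaves neutrophils in place and clears eosinophils at least as completely as 1A8.

5. Read ear thickness across the groups. A neutrophil contribution is supported if 1A8 reduces swelling with eosinophils preserved, or if eosinophil removal alone does nothing. If both antibodies reduce swelling, eosinophils could explain both effects, and you would need to try 1A8 in an eosinophil-deficient strain. If neither works on repetition, neither cell appears necessary at that depth of depletion, and CD4 T cells and IL-13 are next to test.

Counts will not tell you whether eosinophils were depleted directly or lost a recruitment signal from neutrophils. For now, the legend should say that anti-Ly6G reduced swelling, implicating Ly6G-expressing cells that may include both types.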